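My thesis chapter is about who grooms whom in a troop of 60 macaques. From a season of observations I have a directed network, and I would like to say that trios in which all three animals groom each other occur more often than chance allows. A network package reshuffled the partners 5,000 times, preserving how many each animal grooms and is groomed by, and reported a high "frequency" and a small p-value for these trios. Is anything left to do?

Two things remain. First, find out whether "frequency" means the number of these trios or their proportion among all connected trios. Those can point in opposite directions, since reshuffling alters how many trios are connected. Work out both, and rest your claim on the number.

Second, see whether that p-value comes back. Reshuffles typically build on one another, so thousands can be near copies. Start at least four runs from fresh seeds and compare their trio distributions and conclusions. If they clash, shuffle longer before and between samples, and withhold the claim unless they come to agree.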